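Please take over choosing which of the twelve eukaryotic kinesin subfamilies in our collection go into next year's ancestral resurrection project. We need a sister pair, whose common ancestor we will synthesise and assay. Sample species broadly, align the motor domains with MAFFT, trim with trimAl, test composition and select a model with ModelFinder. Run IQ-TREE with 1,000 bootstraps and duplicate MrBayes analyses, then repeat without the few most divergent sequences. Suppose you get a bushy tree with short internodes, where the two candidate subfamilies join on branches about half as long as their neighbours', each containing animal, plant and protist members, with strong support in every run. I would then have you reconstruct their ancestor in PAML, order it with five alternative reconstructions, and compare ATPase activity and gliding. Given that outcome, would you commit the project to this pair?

Strong support tells me that the data consistently favour a grouping under the model, so I need to ask whether the model suits these proteins. Standard inference works best on long alignments of orthologues under similar constraints. Kinesin subfamilies are ancient paralogues with different mechanical jobs, and their motor domains offer only roughly 300 usable positions, many saturated. Short internodes leave very little history to recover.

Poor sampling worries me less, since animal, plant and protist members suggest that both subfamilies are ancient and well represented. That does not make them sisters, though. Nor are these two long branches attracting each other, which initially seems reassuring.

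Yet their shortness is itself suspicious. Two slowly evolving subfamilies retain ancestral residues while their faster neighbours diverge and attract one another, leaving the slow pair together by default. IQ-TREE and MrBayes can share that bias. Removing a few divergent sequences leaves subfamily-wide rate differences intact, and composition tests do not address them. The tree is also unrooted, so a root within the apparent pair would undo their sisterhood. In either case, PAML could reconstruct a much deeper ancestor than intended. All six proteins might hydrolyse ATP and glide without exposing the mistake.

I would not commit on that outcome alone, and would make synthesis depend on two checks. First, simulate alignments with the observed rate differences and site-specific amino acid preferences, on trees where the candidates are not sisters, and see how often this pipeline joins them with comparable support. Second, check that the pair survives a rooted analysis, using a nonreversible model if no credible outgroup exists. I would proceed only if false pairing is rare and the plausible roots fall outside the pair. They may truly be sisters, but I am fairly confident that the present evidence cannot separate that from shared slow evolution.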